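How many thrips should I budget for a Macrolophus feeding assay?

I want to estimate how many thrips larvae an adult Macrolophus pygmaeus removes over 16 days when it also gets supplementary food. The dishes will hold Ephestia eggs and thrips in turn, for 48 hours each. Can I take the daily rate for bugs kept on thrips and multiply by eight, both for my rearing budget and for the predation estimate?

What stands out is that your thrips periods follow two days of very rich food. With that timing, adult Orius majusculus remove only around a third as many young Spodoptera larvae per prey period as they do without egg meals. Multiplying by prey days would overstate their removal about threefold. I can't promise the same for Macrolophus on thrips, but you can find out in two or three cycles.

Set up thrips-only, alternating and predator-free dishes with an identical surplus of thrips. Count and replace the prey after each period. Thrips-only losses should be well above predator-free losses, or the counts tell you little. Subtract the background and work out removal per living bug per thrips period. Then calculate R, the alternating value divided by the thrips-only value. Your estimate becomes daily thrips-only removal × 8 × R.

Keep thrips-only feeding as the case of greatest demand. If you also score survival or egg laying, add eggs alternating with no prey, half starting on each phase, to see whether thrips contribute anything.

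If R is close to 1, use your shortcut. Otherwise use the corrected figure, and rear enough extra to maintain a surplus.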